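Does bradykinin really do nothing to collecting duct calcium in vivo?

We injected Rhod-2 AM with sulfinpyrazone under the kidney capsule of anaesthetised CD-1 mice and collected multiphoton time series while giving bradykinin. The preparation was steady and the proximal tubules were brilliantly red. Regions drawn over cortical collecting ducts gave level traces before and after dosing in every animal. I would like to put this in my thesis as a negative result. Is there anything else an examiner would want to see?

The brightness you describe is in proximal tubules, while your measurements come from collecting ducts. Subcapsular Rhod-2 AM hardly labels those ducts, even with an anion transport inhibitor present. You have probably recorded cells containing almost no indicator, which look flat whatever their calcium does. Compare their cytoplasm with ducts far from the injection. That check is worth making because this loading difference has only qualitative support.

Then repeat the experiment with micropuncture, treating these amounts as values to pilot.

1. Stabilise the exteriorised kidney where a micromanipulator can reach it. Inject a filterable green tracer intravenously and watch for late-filling distal segments.
2. Fill a sharp glass pipette, a few micrometres at the tip, with about 100–200 µM Rhod-2 AM, diluted into saline from DMSO.
3. Puncture a distal tubule or the adjoining interstitium and deliver the dye slowly at several places. Neither target is known to be better. A subcapsular blister tells you to go deeper.
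4. Remove the pipette and give the esters about half an hour to cleave.
5. Recognise ducts by their branches and cobblestone cells. Require continuing flow and cytoplasm clearly brighter than in uninjected tissue, adjusting dose and site until you get both. Leave out damaged cells and speckled mitochondrial labelling.
6. Verify signal stability over your intended duration, then acquire at about 1 Hz with a baseline as long as the bradykinin window. Follow luminal diameter as a rough sign of flow changes.
7. Apply ATP locally at the end to show that quiet cells can respond.
8. Compute (F − background)/(F₀ − background), with F₀ measured between peaks. Test changes in mean signal and peak rate against vehicle, counting each mouse once.

Once the ducts are loaded, beware of the opposite mistake. Some cells spike about threefold unprompted, so a spike after bradykinin proves little by itself. Loading is also probably patchy, so do not rely on the fraction of responders.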